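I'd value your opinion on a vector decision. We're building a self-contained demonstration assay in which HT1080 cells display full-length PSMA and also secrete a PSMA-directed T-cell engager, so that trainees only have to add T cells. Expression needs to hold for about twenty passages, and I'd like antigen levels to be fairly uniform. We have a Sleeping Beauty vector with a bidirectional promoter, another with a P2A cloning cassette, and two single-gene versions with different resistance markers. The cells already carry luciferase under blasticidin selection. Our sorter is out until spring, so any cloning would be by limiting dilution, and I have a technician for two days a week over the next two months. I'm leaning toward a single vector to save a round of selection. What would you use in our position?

I'd use the two single-gene vectors, putting PSMA in first. The extra selection costs about two weeks, but gives you a uniform antigen clone and the matched PSMA-only control that shows trainees the killing depends on the engager. It also lets you screen before the engager can mask PSMA.

1. In weeks 1 and 2, transfect PSMA transposon and SB100X at about 10:1 and select alongside untransfected cells. Check that neither vector uses blasticidin.
2. In weeks 3 to 5, seed two or three 96-well plates at 0.5 cells per well. Screen about a dozen clones by flow, and keep three with tight PSMA staining and good luciferase.
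3. In weeks 6 and 7, add the engager and select a pool. Recloning is unnecessary because secreted engager reaches neighboring cells.
4. In week 8, bank both lines and test killing at about five T cells per target for 24 to 48 hours.

The twenty-passage check will run beyond your technician's time, so freeze plenty of early vials. Maintain selection in stocks, but remove it for assays because it will kill the T cells.

If time gets tight, cotransfect both vectors, select together and clone once. If you prefer one vector, choose the bidirectional one, which avoids 2A remnants, and stain with an antibody that doesn't compete with the engager. If you do use P2A, put PSMA upstream, since it is a type II membrane protein and placing one after a secreted protein can nearly abolish surface display. That's uncertain for PSMA, so check surface staining before cloning.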